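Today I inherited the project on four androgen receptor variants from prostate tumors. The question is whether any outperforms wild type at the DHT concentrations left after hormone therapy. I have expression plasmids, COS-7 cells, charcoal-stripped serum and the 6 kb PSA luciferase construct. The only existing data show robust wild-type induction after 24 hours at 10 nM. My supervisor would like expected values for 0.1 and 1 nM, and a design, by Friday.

If I used a binding curve with a subnanomolar midpoint, I would promise most of the full response at 1 nM. For this promoter in these cells, that could be wrong by an order of magnitude. PSA can switch on late and abruptly, so I'll write down roughly 1-fold at 0.1 nM and at most about 2-fold at 1 nM.

That makes the reporter my biggest decision. I need to obtain one with paired hormone response elements and a TATA box, which should give a solid wild-type signal at 1 nM, though only a small one at 0.1 nM.

The evidence is narrow and other groups' findings are mixed, so week one goes to checking both constructs myself. I'll cover 0.1 to 100 nM, including 1 and 10, with extra points at 2, 3 and 5 for the ascent and 30 for the ceiling. Vehicle wells will tell me whether background is eating into either construct's range.

My model will be fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is DHT concentration. I'm leaving n unconstrained, since a unit slope permits no more than a tenfold increase above baseline per decade of dose.

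Every later run keeps both reporters and a 10 nM control. When the paired-element wells and that control light up, I can reasonably attribute quiet PSA wells to the promoter.

For the four variants, I'll blot for receptor, correct the signals for protein, and scale everything to wild type in vehicle. Using each variant's own baseline would conceal hormone-independent activity. I'll tabulate 100 × (variant / wild type − 1) without hormone and at each active dose, as one concentration could miss a crossover.

Promising variants then go back onto PSA, where a synthetic-reporter gain might vanish or reverse. Moving to prostate cells, different serum or endogenous transcripts will mean calibrating again.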